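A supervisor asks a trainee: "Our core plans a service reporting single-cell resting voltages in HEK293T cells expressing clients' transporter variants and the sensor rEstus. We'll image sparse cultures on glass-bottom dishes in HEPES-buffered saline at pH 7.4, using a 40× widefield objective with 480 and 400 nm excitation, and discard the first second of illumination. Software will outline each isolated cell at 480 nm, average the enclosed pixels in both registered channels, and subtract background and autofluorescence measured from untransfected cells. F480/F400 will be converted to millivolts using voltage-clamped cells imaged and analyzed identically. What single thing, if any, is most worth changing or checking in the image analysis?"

The ratio reports on every fluorescent sensor molecule inside the outline, but only those in the plasma membrane experience the resting voltage. Sensor in the ER, Golgi or endosomes adds light at a ratio set by its own surroundings. A whole-cell average can therefore shift either because the voltage changed or because a different fraction of the sensor reached the surface.

Several other sources of error are already handled. Dividing by F400 largely cancels expression level, discarding the first second avoids the initial photoswitching transient, and using isolated cells limits light from neighbours. Outlining at 480 nm could make the boundary depend slightly on voltage, but the same pixels enter both channels, so that effect should be small. Subtracting autofluorescence does nothing about internal sensor, however, because untransfected cells contain none.

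Would the voltage-clamp calibration absorb it? It would if the internal fraction were the same in calibration cells and test cells. But that fraction varies from cell to cell, and our clients will be overexpressing a second membrane protein, sometimes a misfolded one that burdens the secretory pathway. A variant that holds more rEstus in the ER would flatten the ratio's voltage dependence and could shift its offset. We could then report a reproducible change in millivolts for a variant with no electrical effect, and imaging more cells would only make it look more convincing.

The main risk is that we mistake altered trafficking for altered voltage, so I would replace the filled outline with a narrow plasma-membrane band that excludes bright internal structures, applying it to both channels and to the calibration images. Because widefield blur will still leak some internal light into that band, I would clamp a few cells with heavy sensor retention before launch to confirm that they fall on the new calibration curve.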